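Dear student,

It is easy to call a trypanosome mutant normal because its antisense RNA hardly changes in a broad sequencing library. Select the polyadenylated fraction, though, and clear peaks can appear near termination sites. They are probably drowned in the broad library by RNA that never responded.

It is equally easy to underrate someone's learning of a repeated sequence by averaging their slowing over a whole block of a new one. They soon adjust, and the later responses probably water down the early disruption.

Both readings blend the interesting part with something behaving differently, which brings me to your plan.

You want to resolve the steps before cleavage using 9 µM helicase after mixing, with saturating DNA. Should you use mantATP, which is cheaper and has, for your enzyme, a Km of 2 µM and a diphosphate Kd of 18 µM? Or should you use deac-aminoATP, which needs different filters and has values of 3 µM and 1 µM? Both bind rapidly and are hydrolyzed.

Your slow phase will blend any conformational brightening with what follows it, just as the block average blends disruption with adjustment. Yours could be worse than dilution, because departing product subtracts light. With fast cleavage and release, no early window escapes it. MantADP would be only a third bound, so a real rise could vanish or invert.

Take deac-aminoATP, because its diphosphate Kd is well below your enzyme concentration, giving about 90% retention. Use 1.8 µM or less. A newly visible phase won't prove masking, since the labels may sense different changes. Nor will a matching quench-flow rate tell you which step limits the other. For that, use deac-amino-labeled ATPγS, verify that it stays essentially uncleaved during the trace, and see whether the slow phase persists.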